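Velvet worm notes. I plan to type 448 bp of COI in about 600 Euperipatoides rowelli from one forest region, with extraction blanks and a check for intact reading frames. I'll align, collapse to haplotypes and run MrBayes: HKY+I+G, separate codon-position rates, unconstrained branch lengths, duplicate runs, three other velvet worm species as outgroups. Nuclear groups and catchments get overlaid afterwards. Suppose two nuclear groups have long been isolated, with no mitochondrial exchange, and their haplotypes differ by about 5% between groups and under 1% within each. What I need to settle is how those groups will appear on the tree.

Let's turn the percentages into sites. Across 448 bp, 5% is about 22 differences between groups, against at most about four within each. We therefore have two tight bunches of haplotypes joined by a branch carrying many changes, with no mitochondrial exchange to mix their membership.

Could the result depend on whether we assume a clock? Unconstrained branch lengths allow rates to differ, whereas a clock constrains tip depths and helps place the root. That choice can rearrange weakly supported nodes, but to erase this split it would have to outweigh roughly twenty substitutions. Plausible rate differences within one species won't do that, and we don't need a clock to recover the groups.

We should also consider the outgroups. If they are distant, saturated third positions could draw the root inside one group and make it look paraphyletic. But at similar rates each group has roughly ten changes on its stem, compared with one or two on its internal branches. With three outgroups and rate variation modelled, the root most probably falls on the long connecting branch. Rooting uncertainty could lower support for one clade, but the split would remain clear in an ingroup-only tree.

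We should expect two reciprocally monophyletic, probably strongly supported clades that match the nuclear groups when those are overlaid. If they are the only groups sampled, they will be sisters. Each will have a comparatively long stem and a shallow, poorly resolved cluster of haplotypes, since so few sites vary within it. Catchments will match those clades to the extent that the groups themselves occupy different catchments.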